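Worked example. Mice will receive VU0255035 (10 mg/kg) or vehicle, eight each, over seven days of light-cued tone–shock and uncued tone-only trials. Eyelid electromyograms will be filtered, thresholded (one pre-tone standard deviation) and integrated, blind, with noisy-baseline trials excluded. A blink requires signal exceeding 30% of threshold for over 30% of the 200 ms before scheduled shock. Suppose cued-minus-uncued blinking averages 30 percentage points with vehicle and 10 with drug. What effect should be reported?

The arithmetic gives 10 minus 30, or a 20-point reduction, but I want to check whether the scoring could produce that difference by itself.

The amplitude and duration cutoffs are somewhat arbitrary, and moving them would change the absolute blink rates. However, the same rule is applied blind to both trial types in each mouse, over a window that precedes any shock artefact. Electrode gain largely cancels because the threshold scales with the recorded signal, and spontaneous blinks should contribute similarly to both trial types. Cancellation is imperfect because thresholding is nonlinear, so a drug that shrank every blink could compress the gap. To erase two-thirds of it, though, the drug would have to push many real responses below a fairly permissive cutoff. I have no reason to expect that much motor suppression from a selective M1 antagonist, and it would show up as low responding on both trial types.

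What else differs between the trials being subtracted? Only cued trials have a light before the tone, so light-evoked eyelid activity could alter their baseline, threshold or chance of exclusion. To explain the group difference, that activity would have to persist into the pre-tone period, differ with treatment and change the outcome on roughly one cued trial in five. Nothing here suggests so large a bias, and excluding noisy baselines limits the chance of counting ongoing activity as a response.

I would report that VU0255035 reduced cued-versus-uncued discrimination by 20 percentage points, from 30 with vehicle to 10 with drug, leaving about a third of the control value. I would give a confidence interval from the per-mouse differences and show the cued and uncued rates separately, since the gap alone doesn't say whether cued blinking fell or uncued blinking rose. The reading is impaired discrimination during training under M1 blockade.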